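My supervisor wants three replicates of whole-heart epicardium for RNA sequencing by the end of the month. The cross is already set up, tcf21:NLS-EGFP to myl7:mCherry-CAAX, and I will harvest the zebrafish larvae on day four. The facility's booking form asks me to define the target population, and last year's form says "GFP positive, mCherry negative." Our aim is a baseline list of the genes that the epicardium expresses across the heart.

I should not copy that definition yet. Part of the ventricular epicardium in these larvae carries faint mCherry, so demanding no red would sort by location, leaving a baseline probably skewed toward the outflow tract. Before booking, I will examine day-four hearts plane by plane on the confocal, with enough gain for dim signal, and tally dual-color cells by region. If they belong to the epicardium, my form will request all live EGFP-positive singlets, weak red included. The size of the skew is uncertain, so my tallies will be the guide.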